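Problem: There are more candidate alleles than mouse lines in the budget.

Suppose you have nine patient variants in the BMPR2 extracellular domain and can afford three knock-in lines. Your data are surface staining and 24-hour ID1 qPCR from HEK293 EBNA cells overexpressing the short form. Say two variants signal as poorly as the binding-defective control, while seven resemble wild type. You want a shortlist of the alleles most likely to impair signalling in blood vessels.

The usual approach is to keep the two failures and discard the other seven, but this could throw away an allele worth modelling. A BMPR2 variant can reach the surface and show no clear qPCR defect in EBNA cells, yet give no receptor-driven reporter signal in endothelial cells. Severe binding mutants do badly in both, so your control offers no warning.

Keep the two failures as candidates, and retest the seven before ordering mice.

1. Assemble short-form constructs for the candidates, wild type, G83E (no signalling), G89E (reduced signalling) and N126S (the variant known to give conflicting results). Include empty vector.

2. Seed EBNA and an endothelial line such as 2H-11 in 24-well plates, in DMEM with 10% fetal bovine serum.

3. Cotransfect each receptor at three DNA doses, in triplicate, with BRE-luciferase and β-galactosidase plasmids.

4. At 48 hours, serum-starve both lines overnight, then read both reporters. The dose series and identical handling matter most. The disagreement might stem from either the assay or the cells, so replacing the cells alone may not cure it.

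5. Divide luciferase by β-galactosidase. Within each line and dose, calculate (variant − empty vector)/(wild type − empty vector).

6. Where only EBNA passes an allele at every dose, follow the endothelial result. Where reduced DNA or matched handling brings out the defect in EBNA, use those settings from then on. Where both lines pass it and the defective controls fail, record that no defect was detected under those conditions.

If you lack the resources for both lines, begin with the endothelial reporter, and list any allele with only an EBNA pass as unclassified. Choose the three knock-ins from all the alleles with a demonstrated defect, including any recovered from the seven.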